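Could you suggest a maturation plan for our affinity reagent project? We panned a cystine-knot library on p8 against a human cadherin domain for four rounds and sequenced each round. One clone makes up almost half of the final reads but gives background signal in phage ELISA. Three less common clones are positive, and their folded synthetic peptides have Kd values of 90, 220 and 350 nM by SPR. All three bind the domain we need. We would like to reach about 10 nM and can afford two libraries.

Read counts like yours arise because each round rewards both capture on the target and growth in bacteria. Since p8 displays many peptide copies, avidity also blurs differences in affinity, so the commonest clone need not bind most tightly.

When every hit binds at tens of micromolar or worse, an early, dominant clone may be an excellent parent whose binding lies below assay detection. It then deserves competition tests, mutational selection and further diversification on p8. Your peptides already bind at 90 to 350 nM, so choose your parents from the measured hits.

1. Transfer the 90 and 220 nM clones to monovalent p3, where selection discriminates affinity better. Check that their ELISA signals exceed twice background.
2. Build one library from each, keeping the cysteines fixed. Softly randomize the binding loops with 70% of the original nucleotide and 10% of each alternative, which changes about half the residues.
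3. Pan with decreasing target concentrations.
4. Measure several descendants as folded synthetic peptides by SPR, because similar ELISA signals can conceal very different affinities.

The abundant clone can stay in the freezer.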